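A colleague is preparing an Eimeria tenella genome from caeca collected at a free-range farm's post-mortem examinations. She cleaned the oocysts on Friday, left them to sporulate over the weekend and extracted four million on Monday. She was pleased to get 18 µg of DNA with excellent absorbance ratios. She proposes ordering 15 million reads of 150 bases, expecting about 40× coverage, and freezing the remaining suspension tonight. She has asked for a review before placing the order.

The order should wait, and the remaining oocysts should stay at room temperature for about five weeks from harvest.

A million oocysts hold about 0.5 µg of DNA when sporulated, or 0.12 µg when unsporulated. Hers could supply only about 2 µg, so most of the 18 µg is likely to be foreign. Absorbance ratios cannot distinguish parasite DNA from chicken or bacterial DNA.

Storage can improve nuclear coverage by an order of magnitude or more, probably because contaminating DNA decays. Most of that improvement comes well after sporulation, and freezing should halt it. Waiting costs nothing meaningful in organellar reads, because nuclear genomes increase from two to eight during sporulation and organelles end up at only about 6% of parasite DNA.

I recommend the following procedure.

1. Keep the cleaned oocysts in 2% potassium dichromate at about 21°C with agitation. Future batches should enter it on harvest day.
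2. Confirm roughly 90% sporulation on day three.
3. Continue to week five. If pressed, she could stop a little after two weeks and expect perhaps two-thirds of the coverage.
4. Extract a small aliquot weekly and measure parasite nuclear copies per nanogram by qPCR, proceeding at the plateau.
5. Wash out the dichromate. Bleaching is sensible here, but she should not count on it to replace storage.
6. Break the oocysts with 0.5 mm glass beads, beginning with three 30-second bursts, then extract and repeat the yield check.
7. Run a shallow pilot and calculate depth as reads × trimmed length × nuclear mapping fraction ÷ 53 Mb. Without a pilot, budget for roughly 9× from 15 million reads, even after storage.
8. After sequencing, check the mapped fraction and classify the unmapped reads.

The evidence for this schedule is narrow. The mechanism and best duration are unconfirmed, as are the merits of refrigeration or rigorous bleaching, so her qPCR should settle the date.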